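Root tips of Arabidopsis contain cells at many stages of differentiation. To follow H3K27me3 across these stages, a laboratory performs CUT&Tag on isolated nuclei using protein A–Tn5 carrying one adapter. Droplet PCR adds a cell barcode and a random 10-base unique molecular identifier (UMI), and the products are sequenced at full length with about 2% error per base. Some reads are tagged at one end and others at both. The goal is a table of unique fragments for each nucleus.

Plan the analysis around the expectation that most reads with two tags will carry the same UMI twice. The adapters on a single strand are complementary, and they probably anneal long enough for an untagged 3′ end to extend across the tag at the 5′ end. The insert is not duplicated, and the product is a normal library molecule. Different UMIs appear when a second primer supplies the other tag. The chance-match formula 4^(−L), for UMI length L, ignores copying and would make good reads look suspect.

1. Extract both tags and reverse-complement one. Correct the cell barcodes against each other, setting aside irreconcilable pairs as possible chimeras.
2. Make a histogram of the edit distance between each read's UMIs. Look for a tall peak at zero, an error shoulder, and a smaller, distant hump.
3. Shuffle UMIs among reads within each nucleus, and place a cutoff between the peaks where few shuffled pairs pass. Exact identity is too strict: at error rate e, true copies agree with probability about (1−e)^(2L), here only two thirds.
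4. Retain matched, unmatched and single-tag reads. Let the UMIs correct each other only in matched reads.
5. Collapse duplicates by cell barcode and insertion coordinates. Repeated priming may give one fragment several UMIs, so count the UMIs among duplicates before trusting them as molecule labels.

Confirm that matching greatly exceeds the shuffled level and that the distant hump resembles the shuffled distribution. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate artifact. If matches are scarce, inspect tag orientation and extraction first.

About four matches per five dual-tag reads is a rough guide, supported only for mammalian cells on one platform. The adapter design should act similarly in plants, but primer concentration, fragment length and cycling may change the share.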